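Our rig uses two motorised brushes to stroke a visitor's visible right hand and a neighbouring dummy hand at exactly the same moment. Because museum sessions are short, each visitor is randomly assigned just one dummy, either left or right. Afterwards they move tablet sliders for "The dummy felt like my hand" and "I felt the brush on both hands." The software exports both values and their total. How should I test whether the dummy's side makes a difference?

Compare the groups on the ownership slider alone, using Welch's t-test, and report the mean difference with its confidence interval. When people can see their real hand, a wrong-sided dummy can lower ownership while leaving the feeling of two touches nearly intact. The exported total therefore adds variation with little extra signal and can conceal the effect. Analyse the touch slider separately, and do not read high values as ownership. Its stability is only lightly documented, so check it with an equivalence test against a margin chosen in advance.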